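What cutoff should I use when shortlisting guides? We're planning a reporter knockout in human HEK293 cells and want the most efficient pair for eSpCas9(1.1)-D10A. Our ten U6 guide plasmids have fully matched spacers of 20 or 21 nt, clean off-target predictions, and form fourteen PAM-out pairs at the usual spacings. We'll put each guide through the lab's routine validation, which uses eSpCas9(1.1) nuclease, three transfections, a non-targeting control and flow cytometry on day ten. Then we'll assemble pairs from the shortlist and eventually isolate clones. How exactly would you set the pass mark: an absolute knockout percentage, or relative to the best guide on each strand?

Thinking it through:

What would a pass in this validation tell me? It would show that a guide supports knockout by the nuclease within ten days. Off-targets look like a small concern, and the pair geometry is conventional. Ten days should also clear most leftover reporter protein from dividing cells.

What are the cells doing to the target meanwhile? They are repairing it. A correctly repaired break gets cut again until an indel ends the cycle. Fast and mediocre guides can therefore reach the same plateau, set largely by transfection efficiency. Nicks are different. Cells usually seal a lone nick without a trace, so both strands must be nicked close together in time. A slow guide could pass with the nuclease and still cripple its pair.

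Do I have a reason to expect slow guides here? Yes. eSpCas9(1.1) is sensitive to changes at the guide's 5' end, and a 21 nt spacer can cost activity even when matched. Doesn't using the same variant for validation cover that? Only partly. Could it also fail a useful guide? The nuclease needs both HNH and RuvC to cut, whereas D10A needs only HNH. A guide of either length could therefore look poor in validation yet nick well enough to make the best pair with a strong partner. Either cutoff risks discarding it.

Shortlisting saves little anyway, since ten guides in triplicate take thirty transfections and all fourteen pairs take forty-two. The pairs are also easier to interpret. If a guide does well with just one partner, that pair is still usable. If all its pairs are clearly beaten, it can go. If every pair is weak despite good transfection, I would suspect the nickase variant before the spacers.

So I would set no pass mark and exclude nothing on length. Test all fourteen pairs directly with eSpCas9(1.1)-D10A, keeping your three transfections and non-targeting control. Subtract background from day-ten knockout, divide by the transfected fraction, and isolate clones from the best reproducible pair.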